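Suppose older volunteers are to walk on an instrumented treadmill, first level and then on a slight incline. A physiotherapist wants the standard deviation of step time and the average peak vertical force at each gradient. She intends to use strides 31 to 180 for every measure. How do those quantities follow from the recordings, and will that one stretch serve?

Each footfall supplies one contact time and one maximum force. Subtracting successive contact times gives step durations, whose sample standard deviation measures variability. Summing the maxima and dividing by their number gives average peak force. Had she wanted divergence exponents, each signal's log divergence curve would bend at its own time, and a common fitting window could cover different phases. Here both quantities summarise individual footfalls, so there is no bend to locate. She should use strides 31 to 180 for both measures at each gradient.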